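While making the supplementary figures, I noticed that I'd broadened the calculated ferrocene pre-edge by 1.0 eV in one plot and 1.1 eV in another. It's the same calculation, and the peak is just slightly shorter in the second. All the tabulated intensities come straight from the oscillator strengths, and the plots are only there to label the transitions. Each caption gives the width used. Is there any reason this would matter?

No, it doesn't matter here. Broadening is applied after the calculation, so the transition energies, oscillator strengths and assignments are identical in both plots. Your tabulated intensities don't depend on it, and the captions already tell the reader what you did.

The shorter peak is just what you should see. With an area-normalized line shape, going from 1.0 to 1.1 eV spreads the same intensity over a slightly wider range and lowers an isolated peak by about 9%, or somewhat less when transitions at different energies overlap. That would only be important if you were comparing peak heights between figures or arguing that a shoulder was resolved, and you are only labeling transitions.

Either way of finishing is fine:

- If the figures are already assembled, leave them as they are. They are correct and reproducible, and they need no extra explanation in the text.
- If the plotting script is still open and you'd like them to match, set both to the width used in the main text, or simply 1.0 eV, and update the caption. This is purely cosmetic and doesn't require rerunning the calculation.

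I'd keep them and carry on with the rest of the supplement.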